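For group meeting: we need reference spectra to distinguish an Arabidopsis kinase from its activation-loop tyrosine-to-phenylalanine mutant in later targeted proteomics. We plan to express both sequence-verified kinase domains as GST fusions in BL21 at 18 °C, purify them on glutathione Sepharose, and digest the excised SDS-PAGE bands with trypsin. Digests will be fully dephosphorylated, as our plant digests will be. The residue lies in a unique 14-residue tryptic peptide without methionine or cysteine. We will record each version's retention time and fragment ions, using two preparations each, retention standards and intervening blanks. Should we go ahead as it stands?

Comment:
We need the peptide from bacteria to reach the spectrometer in the same chemical form as the one from plants. An active kinase can autophosphorylate in BL21, including on its activation loop, so the wild type could emerge with much of our peptide phosphorylated while the mutant behaves differently. Complete dephosphorylation of both the reference and plant digests removes that mismatch. A phosphate near a cleavage site could still hinder trypsin before the phosphatase arrives, diverting some material into longer peptides, but purified protein should leave us ample correctly cleaved product for a spectrum.

We could also lose protein to inclusion bodies or bring chaperones and free GST through the glutathione step. Expression at 18 °C helps solubility, and cutting out the fusion band removes most passengers. Even a comigrating bacterial protein is unlikely to match our peptide in both precursor mass and fragments. Since we are recording identities, unequal recovery of the two constructs does not matter.

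Gel handling raises a more specific question, because tyrosine and phenylalanine differ by exactly one oxygen. An oxidised mutant peptide could therefore share the wild-type mass. Our sequence lacks methionine and cysteine, which removes the easiest route to that confusion. Oxidation of a tryptophan, if there is one, would put the extra mass elsewhere in the fragment series, and hydroxylation of the phenylalanine itself should be negligible under ordinary handling.

Finally, the two versions have to remain distinguishable on the column and in later runs. The phenylalanine peptide should elute later, and doubly charged precursors will sit about eight mass-to-charge units apart, well outside a usual targeted isolation window. Fourteen residues should give several fragments containing the substitution. The blanks will reveal carryover, the standards will let us transfer retention times to plant samples, and duplicate preparations will show whether the patterns repeat.

We can be confident that this design will supply the references we need, and we should go ahead as it stands.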